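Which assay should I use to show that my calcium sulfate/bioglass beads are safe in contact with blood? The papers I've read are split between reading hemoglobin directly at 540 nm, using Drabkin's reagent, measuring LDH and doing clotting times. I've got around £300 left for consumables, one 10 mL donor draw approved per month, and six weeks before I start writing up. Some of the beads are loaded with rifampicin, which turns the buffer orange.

Use hemolysis with Drabkin's reagent, following ASTM F756, with blanks to correct for rifampicin. Drabkin's converts nearly all hemoglobin to one stable form, so it is more dependable than direct reading if the beads shift pH. It won't remove the orange color, which still absorbs somewhat at 540 nm.

Dilute citrated blood to about 10 mg/mL hemoglobin and add 1 mL to 7 mL of calcium-free, magnesium-free PBS containing beads, or scale down proportionally. Incubate for three hours at 37 °C, centrifuge at about 750 g for 15 minutes, and mix supernatant equally with reagent. Run loaded and unloaded beads in triplicate, with buffer and total lysis controls, and subtract matching bead tubes incubated without blood. Under 2% counts as nonhemolytic. Drabkin's contains cyanide, so keep it and its waste away from acid.

From the same draw, run a sterile 24 hour set with its own controls and blanks, since the beads keep dissolving and may lyse cells only later. The 2% limit was set for short tests, so late lysis calls for follow-up without proving harm in the body.

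Before your first draw, check the blanks and spike purchased hemoglobin into orange eluate to confirm recovery. If color swamps the signal, wash the surviving cells, lyse them and measure what remains, though this only detects larger losses. Watch for clots, since released calcium can overcome citrate; heparinized blood avoids that.

This should fit your budget and leave the second draw for confirmation. Skip LDH, which costs more and suffers interference too. Add clotting times only if you need a coagulation claim, and otherwise report hemolysis at both times, calling the beads nonhemolytic only for the times they pass.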